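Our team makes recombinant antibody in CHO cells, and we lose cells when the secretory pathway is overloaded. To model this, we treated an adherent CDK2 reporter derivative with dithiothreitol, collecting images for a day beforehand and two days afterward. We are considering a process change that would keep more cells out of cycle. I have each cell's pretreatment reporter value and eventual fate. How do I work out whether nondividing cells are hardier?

A cell that is cycling before stress can become quiescent during it. If many do and consequently survive, grouping by pretreatment values will understate the benefit you are looking for.

Score CDK2 through the entire recording. Estimate survival separately for families that began quiescent, entered quiescence or kept cycling. Repeat from a fixed point after most entries, so that early deaths cannot manufacture an advantage. Next, challenge a derivative confirmed unable to enter quiescence, such as a p21 knockout, alongside parental and vehicle controls. The evidence comes from another cell line, so count the switchers in yours; if they are rare, two groups will do.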